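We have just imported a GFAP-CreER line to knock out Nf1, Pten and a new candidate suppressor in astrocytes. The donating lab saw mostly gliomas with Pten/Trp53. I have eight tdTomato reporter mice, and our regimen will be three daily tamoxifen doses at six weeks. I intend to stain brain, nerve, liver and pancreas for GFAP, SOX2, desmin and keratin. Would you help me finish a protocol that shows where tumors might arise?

Add skin to your harvest and CD31 to every panel, and search the vessels deliberately for rare labeled cells. Your present markers cannot identify endothelium, which is easily mistaken for astrocyte endfeet or Schwann cells.

The donor's experience does not settle the matter. A GFAP-CreER driver can recombine in a small share of skin endothelium that causes no vascular lesions with Pten/Trp53 deletion, yet gives angiosarcoma in almost every mouse with additional Ptpn12 loss.

1. Induce five mice with your exact regimen and leave three uninduced.
2. Collect brain and survey the other organs, including mediastinum and skin from the head, extremities and perianal region. Section them even if they look unlabeled.
3. Stain for CD31 alongside your lineage markers, doing skin first. Use PROX1 to distinguish lymphatics.
4. Choose vessels in the CD31 channel, and only then view tdTomato. This is the step that finds sparse cells. Confirm them with confocal stacks and nuclear ERG to exclude glia and pericytes.
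5. At each site, divide double-positive cells by endothelial cells examined. With no positives among N, the 95% upper bound is about 3/N, so score roughly 3,000 to exclude 0.1%. Spread the count over sections and mice, since labeling can cluster.
6. If you find labeling, co-stain CD31 with Cre or a marker on the driver transgene to test for current expression. Check aging mutants for dark skin lesions, which could require euthanasia before gliomas develop.
7. Examine any vascular tumor by histology and confirm recombined alleles by PCR. A malignant CD31-positive, PROX1-negative tumor supports angiosarcoma. Test its origin by deleting the same genes with an endothelial driver such as Tie2-CreER.

The evidence is limited to one line on a mainly FVB background. Labeling in yours would establish a risk, but would not predict that your gene combination causes vascular tumors.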